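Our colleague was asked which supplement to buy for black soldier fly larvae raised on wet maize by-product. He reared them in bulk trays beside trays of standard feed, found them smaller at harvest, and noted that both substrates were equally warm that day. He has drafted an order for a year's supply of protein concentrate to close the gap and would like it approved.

Most people would begin by matching the standard feed's protein content, but that presumes a deficiency he has not shown. Moist feeds generate heat at different times, and an early excess of 20 °C or more can be gone by harvest. Protein would not cure overheating.

Hold the order and rerun the trays, logging every core at least daily from setup. If the curves diverge, compare both feeds with and without cooling, keeping ration, moisture and density fixed. Should the shortfall shrink once temperatures match, heat is implicated.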